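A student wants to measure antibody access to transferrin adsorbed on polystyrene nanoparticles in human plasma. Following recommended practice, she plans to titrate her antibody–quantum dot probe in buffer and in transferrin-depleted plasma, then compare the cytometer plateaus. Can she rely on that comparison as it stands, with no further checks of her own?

The answer follows from what makes an event bright. Its fluorescence is approximately background plus the product of particle number, probes bound per particle, and light detected per probe.

Probe-only blanks remove the background. Each event sums many particles, so matching concentration makes particle number cancel. The ratio of unwashed plateaus is then the binding ratio multiplied by the brightness ratio. If the plateaus agree, she can keep the buffer value. In 50% depleted plasma, however, she should expect a ratio of about 0.05–0.2, and that one number cannot explain itself.

Two controls separate the terms, each at matched concentration after washing. Particles held in depleted plasma for an hour, washed and labelled in buffer will read low if epitopes are lost or stay covered. This matters here, since transferrin-coated particles gain firmly bound plasma proteins, which may account for their drop. Particles labelled in buffer, washed and read in depleted plasma will read low if detection suffers or probe detaches. If both match buffer, plasma hinders binding.

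She should run both controls after any drop, and report each plateau as binding of that probe in that medium.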